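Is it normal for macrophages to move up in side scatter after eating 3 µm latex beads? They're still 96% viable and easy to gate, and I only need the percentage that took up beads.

Yes, that is normal. Latex beads scatter light strongly, so side scatter rises with bead load, and 96% viability is reassuring. To get your percentage:

1. Keep the live macrophage and singlet gates wide enough to include the high side scatter cells, lowering the voltage if they run off scale. Exclude free beads using a beads-only sample.
2. Set the positive gate against macrophages without beads. Use bead fluorescence if available, since scatter alone can miss cells with only one bead.
3. Subtract the percentage positive in a control given beads at 4 °C, which estimates surface binding.

If the beads are fluorescent, you may see several peaks for cells with one, two or more beads. Count them all as positive.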